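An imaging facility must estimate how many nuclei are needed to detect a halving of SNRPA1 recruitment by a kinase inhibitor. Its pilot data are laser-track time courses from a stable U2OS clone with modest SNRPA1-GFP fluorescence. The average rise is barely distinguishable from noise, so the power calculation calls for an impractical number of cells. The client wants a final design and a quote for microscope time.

Repeat the pilot with more protein available: use two- to fourfold higher expression and, separately, an hour of 50 μM DRB or 100 nM spliceostatin A.

Only unoccupied molecules can reach the track promptly, so below saturation, enrichment E scales with sites × affinity × free fraction. If splicing occupies nearly everything, E approaches zero and leaves little to halve. At constant noise, the required sample scales as 1/E², so doubling E cuts it about fourfold. Base the quote on a condition that actually reveals a stripe, and restrict conclusions to that condition.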